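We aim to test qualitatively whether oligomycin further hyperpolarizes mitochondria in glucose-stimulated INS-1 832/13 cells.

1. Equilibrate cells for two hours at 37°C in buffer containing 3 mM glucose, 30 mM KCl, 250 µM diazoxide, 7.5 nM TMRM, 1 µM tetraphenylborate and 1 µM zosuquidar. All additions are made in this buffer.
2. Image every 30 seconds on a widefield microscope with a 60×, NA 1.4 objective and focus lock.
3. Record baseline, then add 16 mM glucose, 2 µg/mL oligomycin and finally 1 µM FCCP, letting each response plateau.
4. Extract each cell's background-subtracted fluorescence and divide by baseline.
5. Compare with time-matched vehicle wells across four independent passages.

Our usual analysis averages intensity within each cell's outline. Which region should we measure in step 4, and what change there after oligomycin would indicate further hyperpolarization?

At 7.5 nM, TMRM should stay below the matrix concentration at which it quenches itself, especially with 30 mM KCl reducing uptake into the cytosol. Fluorescence within a cell's outline should therefore track how much dye the cell holds, and most of that dye is mitochondrial. My first worry is that hyperpolarization might merely move dye from cytosol to mitochondria, leaving the average unchanged. But the bath replenishes the cytosol, every addition contains TMRM, tetraphenylborate speeds exchange, and each response is allowed to plateau. I therefore expect a net gain of dye.

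The plasma membrane potential also sets uptake, which matters in these cells. Oligomycin would ordinarily lower ATP, reopen KATP channels and hyperpolarize the plasma membrane, brightening the cell even if mitochondrial potential stayed the same. Here diazoxide already holds those channels open, and the raised potassium should keep the voltage nearly fixed. Oligomycin could also brighten cells by inhibiting dye export through P-glycoprotein, but zosuquidar has already blocked that pump. Continued loading could mimic a rise and bleaching could mask one, but the two-hour equilibration limits the former, and the time-matched vehicle wells account for both.

Would a smaller region do better? The objective can resolve mitochondria, but a thresholded mask would select different pixels as they brighten or fragment after oligomycin. The nucleus reflects cytosolic dye, which should return to about its previous level at the plateau. A ratio of mitochondrial to nuclear intensity would correct for plasma membrane changes that the buffer already suppresses, while widefield blur from mitochondria would contaminate its dim denominator. The whole outline captures most of that blurred light and is much less sensitive to mitochondrial shape.

I am fairly confident that the usual analysis is right for this qualitative question, so I would go ahead with the background-subtracted mean within each whole-cell outline, divided by baseline. Further hyperpolarization would appear as a sustained rise after oligomycin above the preceding glucose plateau, exceeding any change in the vehicle wells across the four passages. The planned FCCP addition should then drive the signal well below baseline.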